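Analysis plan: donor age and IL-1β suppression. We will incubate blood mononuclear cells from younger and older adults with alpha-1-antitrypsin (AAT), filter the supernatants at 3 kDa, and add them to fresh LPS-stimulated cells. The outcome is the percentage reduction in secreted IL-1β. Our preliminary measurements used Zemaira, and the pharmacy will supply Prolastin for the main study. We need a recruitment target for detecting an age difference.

Recruitment will wait until the product is qualified. Suppression tracks AAT's free Cys232 thiol, which is abundant in Zemaira because its purification includes reduction. Thiol-poor Prolastin should give roughly zero suppression, leaving no age difference to detect. Efficacy against ATP-triggered release offers no reassurance, because that ranking is reversed.

We will assay each buffer-exchanged lot fluorimetrically, divide blank-corrected thiol molarity by protein molarity, and select material resembling our preliminary lot. Because existing evidence is limited, a pilot with the selected lot will determine sample size. Prolastin will serve as a comparator.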